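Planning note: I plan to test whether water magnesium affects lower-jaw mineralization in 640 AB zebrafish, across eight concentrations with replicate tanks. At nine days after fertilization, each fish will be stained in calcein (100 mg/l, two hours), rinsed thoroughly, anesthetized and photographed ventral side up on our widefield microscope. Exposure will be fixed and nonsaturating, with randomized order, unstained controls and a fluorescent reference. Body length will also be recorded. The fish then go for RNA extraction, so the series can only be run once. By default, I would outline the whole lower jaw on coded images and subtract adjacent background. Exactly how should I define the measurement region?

We start with what lights up. Calcein labels mineral, so at nine days the lower-jaw signal comes mainly from the thin dentaries and small ossifications near the joint, while Meckel's cartilage stays largely dark. A whole-jaw outline therefore includes plenty of unlabeled tissue. That would dilute a mean intensity, but if we sum the background-subtracted signal, those pixels contribute approximately zero.

Would we gain by tracing only the bright bone? Our boundary would then depend on the outcome, and we would lose faint mineral in precisely the fish most affected. An anatomical outline avoids that. Widefield imaging does admit some light from neighboring bones, but the ventral view puts the jaw nearest the objective, and swallowed dye in the gut lies well behind it. The unstained controls tell us about autofluorescence, while fixed exposure, randomized order and the reference cover instrument drift.

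Magnesium might also change growth, giving us smaller jaws with less mineral. We have body length, so we can report the effect with and without size adjustment, using tanks as the replicates. Nor does the single run make the outline irreversible, since we can redraw regions on saved images after the fish have gone for RNA.

What we could not repair afterward is unequal staining. Calcein binds magnesium as well as calcium, so staining in each treatment's own water could change labeling independently of mineralization. The plan does not specify the staining medium, and we should use one common medium for all staining and rinsing.

With that settled, the default carries little risk of misleading us. On coded images, we outline both sides of the lower jaw from the symphysis to the jaw joints, following the anatomical margin and closing the region with a straight line between the joints. We then take the summed intensity minus the region's area times the mean of adjacent bone-free background, using the same rule for every fish.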